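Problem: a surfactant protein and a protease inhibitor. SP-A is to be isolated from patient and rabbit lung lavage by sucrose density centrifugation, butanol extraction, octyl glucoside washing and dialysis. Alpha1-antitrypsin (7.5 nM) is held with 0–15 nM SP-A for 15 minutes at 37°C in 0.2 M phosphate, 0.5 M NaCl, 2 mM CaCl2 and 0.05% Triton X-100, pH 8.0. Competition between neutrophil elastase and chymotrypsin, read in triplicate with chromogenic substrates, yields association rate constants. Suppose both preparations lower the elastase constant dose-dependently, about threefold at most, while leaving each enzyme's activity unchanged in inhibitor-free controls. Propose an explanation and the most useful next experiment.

Neither enzyme is affected without inhibitor, which points to an action on alpha1-antitrypsin. The effect occurs at roughly equimolar concentrations and with SP-A from two species, as expected for tight binding by a conserved protein.

SP-A does bind endotoxin, so could that be responsible? At 15 nM, SP-A is roughly 10 µg/mL. Even 0.1% contamination by mass, generous after butanol extraction and octyl glucoside washing, would supply only about 1 nM lipopolysaccharide. That trace would be dispersed in a vast excess of Triton, with 0.5 M salt weakening electrostatic binding, yet it would have to affect most of the 7.5 nM inhibitor. It is not a credible explanation.

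SP-A is a calcium-dependent lectin, and alpha1-antitrypsin carries three N-linked glycans. The likely explanation is that SP-A binds the inhibitor and hinders elastase's access to its reactive loop. The most useful next experiment is a direct binding assay with immobilised SP-A, comparing native and deglycosylated inhibitor in calcium or EDTA. Binding that requires both calcium and glycans would support lectin-mediated recognition.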